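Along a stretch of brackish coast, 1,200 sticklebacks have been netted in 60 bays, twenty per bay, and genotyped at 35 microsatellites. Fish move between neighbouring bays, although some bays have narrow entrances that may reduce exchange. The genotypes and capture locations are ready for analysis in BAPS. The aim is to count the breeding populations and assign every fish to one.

Genotypes arise from population allele frequencies, which BAPS integrates out to give each partition an exact log marginal likelihood, L. For fixed fish, loci and model, L depends only on who is grouped with whom.

Partitions that keep bays intact are a subset of all partitions of fish. Hence max L(fish) ≥ max L(bays). The latter is much easier to search for, so cluster bays first and call the best score B.

Individual searches start from at most K clusters, averaging 1,200/K fish. At K = 15, that is eighty, enough to swallow a slightly divergent bay of twenty in every replicate. Repeatability therefore cannot establish success, whereas L < B establishes failure.

The remedy is a finer or better start. Run replicates at K = 100, 300, 500 and upward until L ≥ B and gains cease, since no particular ceiling is guaranteed. Where possible, also start from the bay solution. Retain the highest-scoring partition, compare memberships and check for families before estimating admixture. Reaching B is necessary for optimality but does not prove it.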